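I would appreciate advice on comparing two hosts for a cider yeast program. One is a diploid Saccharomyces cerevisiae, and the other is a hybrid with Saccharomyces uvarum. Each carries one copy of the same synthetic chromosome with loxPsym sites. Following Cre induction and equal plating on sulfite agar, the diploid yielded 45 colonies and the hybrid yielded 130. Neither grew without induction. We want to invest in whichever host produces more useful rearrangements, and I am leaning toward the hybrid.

Those totals cannot yet rank the hosts, because each may include many colonies with an unchanged chromosome. Cells that escape Cre avoid the damage of recombination, and they can appear on stress plates even though untreated cells never do. Equating colonies with rearrangements can inflate the count roughly two- to fourfold. That range rests on limited haploid evidence, and your hosts could differ enough to reverse the ranking.

The deciding measurement is the rearranged fraction in each host. Draw random colonies from both sets and amplify across loxPsym sites, including primer combinations that detect new inversion junctions. Make sure the assays distinguish the synthetic chromosome from its native partner. Sequence several PCR negatives per host, looking at split reads and depth. For each host, compute p + (1 − p)q, with p the fraction positive by PCR and q the fraction of sequenced negatives carrying a rearrangement. Multiply by the colony total, and show the raw counts and uncertainty, which will be wide if you sequence only a few.

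Then repeat the comparison while selecting for evidence that Cre acted.

1. Make derivatives with no functional URA3 or LEU2 copies. Insert a promoter and start codon followed by a segment bounded by opposed wild-type loxP sites, which do not react with loxPsym. The segment carries convergent URA3 and LEU2 without start codons, so flipping it heritably changes Ura+ to Leu+.

2. Track both switching and survival during induction, and set the duration for each host from its own curves.

3. Spread cells on agar that lacks leucine and contains just enough sulfite to block the corresponding parent. Plan for sparse plates.

4. Genotype a random sample again. The reporter enriches for rearranged cells without guaranteeing them, and your earlier fractions will not apply here.

5. Establish which changes are useful. Where spores are viable, backcross and follow synthetic-specific PCR tags alongside tolerance. The hybrid will probably be sterile, so rely there on junctions shared among independent isolates. Recreate the changes in each parent, and assay nearby expression, since an intact gene can be suppressed when inversion removes its 3′ untranslated region.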